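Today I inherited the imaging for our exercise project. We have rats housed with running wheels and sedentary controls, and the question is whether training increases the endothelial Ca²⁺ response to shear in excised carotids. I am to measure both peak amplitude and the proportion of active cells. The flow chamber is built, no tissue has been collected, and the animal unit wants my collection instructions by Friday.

Ordinarily I would order a pentobarbital overdose to protect the neck vessels, wash the arteries well and check them with acetylcholine. The flaw is that some formulations remove almost the entire flow response, and none of those precautions catches it. Pentoject can do this although the same dose of Euthatal does not. The suppression survives washing, and the cells still answer acetylcholine, apparently because adding it bypasses their own flow-triggered release. Treating runners and controls identically could just give me two silent groups.

My instructions will therefore run as follows.

1. I will use rising CO₂ at our approved fill rate and confirm death by femoral exsanguination, which keeps the carotids intact.
2. I will log the method and all drugs. Any pentobarbital entry must include brand, manufacturer, batch and excipients.
3. If the unit requires pentobarbital, I will first compare flow responses after that exact product and after CO₂ in a few animals. A change of product means repeating this check.
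4. I will prepare fresh physiological saline with 5 mM glucose and 2 mM pyruvate, since leaving out pyruvate costs about a quarter of the peak.
5. I will apply roughly 2–2.5 dyn/cm² without agonist. Shear equals 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h above the cells in cm. Nearly all control cells should respond, and do so again at 20-minute intervals.
6. I will give 100 nM acetylcholine separately and report the percentage responding to each stimulus. Failure of both points to injury or poor loading. Failure of flow alone sends me to the perfusion line and the euthanasia record before I interpret it biologically.

The evidence is confined to one laboratory and young adult male rat carotids, and the role of excipients is unproven. I cannot judge an unfamiliar bottle by its label, so step 3 has to decide.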